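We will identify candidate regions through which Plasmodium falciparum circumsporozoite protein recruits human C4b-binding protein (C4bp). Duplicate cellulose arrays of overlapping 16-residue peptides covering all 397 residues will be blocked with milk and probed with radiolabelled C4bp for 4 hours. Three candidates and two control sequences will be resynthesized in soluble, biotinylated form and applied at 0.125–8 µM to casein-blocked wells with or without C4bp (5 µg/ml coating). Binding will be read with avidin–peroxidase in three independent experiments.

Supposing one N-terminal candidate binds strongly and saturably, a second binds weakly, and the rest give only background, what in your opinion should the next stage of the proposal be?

Let's walk through what touches these peptides and ask whether anything besides C4bp could produce the pattern. Cellulose presents them at high density, which flatters weak binding to a multivalent protein, and radiolabelling can damage the probe. Our second assay drops both features by using soluble peptide and unlabelled C4bp. It introduces casein, plastic, biotin and avidin, and a basic peptide could well stick to acidic casein. However, that would show in the wells without C4bp, while general stickiness of the label or detection reagent would show with the control peptides. Free biotin from the blocker is largely washed away before detection. Strong, saturable binding above those backgrounds is hard to explain by any of these.

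Next, we have cut 16 residues out of a protein. Could they bind in a shape that the parent never offers? To mislead us, the segment would have to be buried or held rigidly in another conformation. That is a serious concern in the folded, disulfide-bonded C-terminal domain, but the N-terminal region is largely flexible, so a peptide is a reasonable model there. This possibility doesn't displace our lead, although the array could miss an additional folded site.

We should therefore take the strong N-terminal candidate forward as the likely binding region and test its contribution in the intact protein. We ask whether the unbiotinylated peptide inhibits C4bp binding to full-length recombinant circumsporozoite protein, using a scrambled peptide of the same composition as the control and the weak candidate as a secondary arm. We then locate the essential residues by truncation and alanine substitution, and check that changing them in the recombinant protein reduces binding. We should expect the strong peptide to compete, perhaps incompletely given C4bp's multiple arms. If it does, we test whether the peptide or antibodies against that region reduce C4bp recruitment to sporozoites in human serum and increase C3 deposition.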